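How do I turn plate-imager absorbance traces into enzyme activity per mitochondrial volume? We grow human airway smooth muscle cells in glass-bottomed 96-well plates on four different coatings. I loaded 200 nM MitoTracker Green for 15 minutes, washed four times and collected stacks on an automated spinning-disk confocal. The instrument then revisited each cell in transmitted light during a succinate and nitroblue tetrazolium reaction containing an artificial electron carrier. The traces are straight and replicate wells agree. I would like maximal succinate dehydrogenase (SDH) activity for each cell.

**Best answer:** Those traces probably underestimate capacity. That MitoTracker Green loading can lower maximal SDH activity despite thorough washing, and bypassing the respiratory chain with a carrier does not protect it. The effect is in the cells, so it applies whichever instrument reads them. Equally inhibited wells can agree perfectly.

There is no established correction factor. Run unstained sister wells beside stained ones to find the native rate and your bias. For paired values, prepare a new plate with matrix-targeted GFP:

1. Apply CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C. Wash with PBS and withdraw serum for 48 hours.
2. Have the software select evenly fluorescent, non-overlapping cells. Collect 0.5 µm slices, deconvolve and threshold. Volume density is mitochondrial volume divided by cell volume.
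3. Dispense 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C. Reserve wells for succinate-free blanks and a titration to confirm saturation.
4. Read calibrated optical density (OD) at 570 nm every 15 seconds, masking nuclei. Start only as many wells as you can revisit that quickly. Fit the linear stretch, roughly eight minutes, and subtract the blank slope.
5. Compute formazan production as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Use optical slice thickness as the path, after verifying that OD scales with it on your imager. Divide by volume density.

GFP has no detectable effect on activity, but the evidence is limited, so compare 20–30 labelled, imaged cells with as many unlabelled ones. Use it for all four coatings, because it gives higher volume densities than MitoTracker Red and cannot be assumed to match your Green values.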